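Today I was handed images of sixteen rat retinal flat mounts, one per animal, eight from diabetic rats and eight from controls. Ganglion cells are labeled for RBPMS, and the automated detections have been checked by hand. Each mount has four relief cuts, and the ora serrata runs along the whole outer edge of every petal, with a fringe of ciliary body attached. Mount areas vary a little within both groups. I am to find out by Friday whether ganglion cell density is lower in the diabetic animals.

My first thought is to divide each count by the area of its mount. Before I do, I should ask whether those outlines enclose the same anatomy.

They would not if dissection had removed different amounts of the edge. Ganglion cells are several times sparser there than centrally, so a trimmed retina loses proportionally more area than cells. Its density goes up while its total goes down, however good the counting. If diabetic tissue tore more readily, that could conceal real loss, and I would have to align the retinas on the optic disc and compare only the territory they all retained.

But every petal here ends at the ora serrata, along its whole width. That is where the retina itself ends, so no periphery has been left behind. Each outline already encloses the same thing, an entire retina. Cropping would gain me nothing and would discard peripheral cells that diabetes might affect. I will use whole-mount density.

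1. I will confirm the pixel calibration and have the files coded so that I cannot tell the groups apart.
2. I will trace each retina along the ora serrata, leaving out the ciliary fringe, the optic disc and the empty wedges of the relief cuts.
3. I will count the detections inside that outline and divide by its area in square millimeters, giving one density per rat.
4. After decoding, I will plot all sixteen values and compare the groups with Welch's t-test, reporting the difference and its 95% confidence interval.
5. I will tabulate areas and total counts alongside the densities.

With the margins intact, the small spread in area presumably comes from eye size, shrinkage or stretching during mounting. The totals are a useful check on that, since they cover complete retinas and do not change when tissue shrinks. I can start tracing this afternoon.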